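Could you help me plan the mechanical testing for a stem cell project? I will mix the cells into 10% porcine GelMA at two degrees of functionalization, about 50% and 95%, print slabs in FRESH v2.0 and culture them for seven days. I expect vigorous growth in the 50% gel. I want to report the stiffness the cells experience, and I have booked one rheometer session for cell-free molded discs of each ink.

Book more sessions, and use them for prints. Cell-free 95% GelMA printed in this bath is over ten times softer than its castings and swells about twice as much. Plan on roughly one-fifteenth of your cast values, and check that factor for each of your inks.

1. Prepare about three independent batches of prints and castings, matching thickness, light exposure and rinsing. Record the extrusion pressure.
2. After bath removal, measure the storage modulus of 8 mm punches between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.
3. Give some prints a longer cure, and change your curing if that closes much of the gap.
4. Test cell-laden prints at the start and on day 7. Cells change the initial stiffness little, but expect the vigorously growing 50% prints to soften sharply within the week, while highly functionalized prints with less growth hold up. Gel ageing could contribute as well as the cells.

Report each ink's printed modulus at both times as the stiffness of your cultures.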